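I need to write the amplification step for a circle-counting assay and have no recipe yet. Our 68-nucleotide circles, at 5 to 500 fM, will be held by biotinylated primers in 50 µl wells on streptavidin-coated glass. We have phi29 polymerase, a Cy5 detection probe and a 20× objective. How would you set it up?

Your count will rely on each anchored strand finishing as a single compact object. Strands that grow next to a surface can instead trail across it, probably because they attach before they can coil. On your slides, a basic phi29 mix gives faint products with several peaks, so some would be split, more would be missed, and concentrations would read low.

Build the step around 15% PEG 4000, which gives about one bright, round spot per captured circle, many more than compaction oligonucleotides do. For each well, mix 27.75 µl of water, 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of polymerase at 10 U/µl. Seal, keep humid at 37 °C for two hours, and wash twice before staining.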